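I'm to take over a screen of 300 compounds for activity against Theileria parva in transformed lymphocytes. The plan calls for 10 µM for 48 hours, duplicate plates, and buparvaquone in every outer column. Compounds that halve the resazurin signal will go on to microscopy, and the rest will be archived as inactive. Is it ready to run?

What catches my eye is that the first stage selects on a different property from the one we want. Such a filter passes only candidates that have both, and no later stage can retrieve the others. Hearing researchers face this with cochlear implants: the brain's response to a change in the pulses can be absent, nobody knows why, although another recording shows that the modulation is encoded.

Our filter asks for a sick lymphocyte when we want a depleted parasite. Compounds that spare the host would never reach the microscope. A strong buparvaquone response wouldn't warn me, since that drug does both things.

And the two do come apart. A compound can reduce Theileria about as much as buparvaquone while the cells grow normally for days, although the evidence is from one chemical series. So the plan isn't ready, and I'll remove the resazurin gate. All 300 get DAPI and H3K18me1 staining, with vehicle and 50 ng/mL buparvaquone. I'll count parasite nuclei per cell in at least 50 cells per condition across three experiments, and call hits at three standard deviations below vehicle. Host counts will serve only to sort those hits afterwards.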